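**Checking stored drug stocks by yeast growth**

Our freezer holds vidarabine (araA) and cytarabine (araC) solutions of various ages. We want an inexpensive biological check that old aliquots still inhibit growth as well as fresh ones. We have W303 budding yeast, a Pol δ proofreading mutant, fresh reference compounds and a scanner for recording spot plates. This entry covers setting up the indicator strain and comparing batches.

1. **Put human adenosine kinase (ADK) and deoxycytidine kinase (DCK) into both strains at LEU2.** Yeast adds the first phosphate to these drugs so poorly that good stock can appear dead. Known substrate preferences pair ADK with araA and DCK with araC.
2. **Leave out a foreign transporter.** Native uptake is adequate under these conditions. Choosing hENT1 plus DCK would use just as many genes while risking a feeble araA response.
3. **Repair ade2 and ura3, and use defined agar without thiamine, adenine, uracil and leucine.** Adequate uptake cannot be assumed on rich plates.
4. **Calibrate with fresh drug, starting near 10–20 μM.** Follow threefold cell dilutions for five days, and find doses that partly inhibit the mutant but spare the parent. Complete inhibition would conceal differences between batches.
5. **Compare old and fresh stocks at matching doses, alongside kinase-free cells.** Weaker inhibition suggests lost potency, whereas inhibition of kinase-free cells suggests unrelated toxicity.
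6. **Test deliberately diluted fresh stock.** This application is unvalidated, so establish how small a loss you can detect.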